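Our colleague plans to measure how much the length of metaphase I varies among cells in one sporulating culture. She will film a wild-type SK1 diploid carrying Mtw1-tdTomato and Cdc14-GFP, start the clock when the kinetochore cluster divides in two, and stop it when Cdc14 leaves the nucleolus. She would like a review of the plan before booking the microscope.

The plan is sound. Cdc14 release becomes a doubtful sign of anaphase I when SK1 cells lack Mad1 or Mad2, because it then often precedes kinetochore splitting, and the approach to splitting is slow as well. Her strain is wild type, in which the cluster splits first and release follows, so her two landmarks bracket metaphase I as intended. She has no need for an additional anaphase reporter. She should book the microscope, subtract splitting time from release time for each cell, and report the spread of those durations.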